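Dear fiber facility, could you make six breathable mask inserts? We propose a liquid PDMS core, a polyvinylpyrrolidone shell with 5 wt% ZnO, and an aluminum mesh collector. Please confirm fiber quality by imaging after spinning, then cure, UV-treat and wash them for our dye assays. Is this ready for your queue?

Dear colleague,

Your only quality check precedes the steps that decide performance, and appearance often outlasts function. Stored algae can give a healthy fluorescence ratio, for example, while carrying out no measurable photosynthetic electron transport.

Our images would show the shell's shape whatever the state of the core, so we might certify inserts that nobody could breathe through.

Even your modest ZnO loading around uncured PDMS can give a nearly airtight film after washing, possibly by disturbing crosslinking. We suggest spinning without particles, curing for 24 hours at 100 °C and rinsing three times with ethanol. We would then graft ZnO from a 0.35 mg/mL isropanol suspension, supplying 14% of the mat's mass, for two hours at 365 nm and 5 mW/cm². Before your assays, we'd check the dried inserts for 80–180 L/(m²·s) at 100 Pa.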